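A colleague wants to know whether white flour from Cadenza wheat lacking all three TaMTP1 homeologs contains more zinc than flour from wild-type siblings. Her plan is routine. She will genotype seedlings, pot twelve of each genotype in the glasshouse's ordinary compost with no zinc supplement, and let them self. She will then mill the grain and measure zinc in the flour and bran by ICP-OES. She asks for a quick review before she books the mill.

Move both genotypes out of compost and onto a very low-zinc regime, or there will be no knockout grain to mill. Cadenza triple knockouts are male- and female-sterile from zinc toxicity in unsupplemented compost, at about 40 mg/kg zinc. Soil with half that much still gives no selfed seed.

She should genotype early, wash the compost off the roots, and transplant into equal volumes of sand and perlite. Until maturity, the plants need three feeds a week of 0.005 µM ZnSO₄, 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES at pH 5.8. This brings selfed seed set back to wild-type levels.

The wild-type siblings must get the same treatment, since otherwise a difference in flour zinc could simply reflect zinc supply. I would approve the plan with that change, and have her report the result as a comparison under low zinc.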